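Purified yeast CORVET needs a high level of phosphatidylinositol-3-phosphate (PI3P) and a suitable lipid background to efficiently tether liposomes carrying its Rab GTPase, Vps21. The related HOPS complex, with its Rab, Ypt7, is much less selective. Borrowing a low-PI3P HOPS recipe can therefore make active CORVET look inactive.

1. Use 10 mol% PI3P, which gives better tethering than 1 or 5 mol%. This is a working level, not an exact threshold or optimum.

2. Make up the rest, in mol%, with 37.6 dilinoleoyl (18:2/18:2) PC, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE.

3. Keep this full background. Even with high PI3P, CORVET fails on a palmitoyl-oleoyl version and on a simple dilinoleoyl PC/PE mixture. Which of the additional lipids are essential is unknown.

4. For a workable pelleting assay, use 100 nm liposomes with one GTP-loaded, prenylated Vps21 per 1,000 lipids. Incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, alongside buffer-only and Vps21-free controls. Count only signal above both controls as Rab-dependent tethering.

5. If you want to use less PI3P, first compare your level with 10 mol% in this background, adjusting PC. Use one CORVET preparation, with replicates and both controls at each level. If both levels tether equally and clearly above controls, keep your level in this background. If 10 mol% is clearly better, use it. If neither works, check lipid quality, Vps21 loading and CORVET integrity. This comparison shows whether extra PI3P helps, but not why.

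One possible explanation is that CORVET recognises PI3P itself together with loose lipid packing, but this mechanism isn't established. It may instead need a strong negative charge on a loosely packed membrane, which extra PI3P would help supply. The recipe works either way.

This advice covers wild-type yeast CORVET under the conditions above. It isn't established for other liposome sizes, Rab densities, protein concentrations or species, or for fusion. Nor does the assay reliably predict behaviour in cells: CORVET with N-terminally truncated Vps18 fails on this recipe, yet cells with that truncation transport endocytic cargo normally.

Keep your usual lipids for yeast HOPS tethering of Ypt7-loaded liposomes, or if CORVET already gives strong Vps21-dependent tethering. If low PI3P is the condition you want to examine, keep it low but use this background. Otherwise, start with 10 mol% PI3P in the full dilinoleoyl background before concluding that your CORVET is inactive.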